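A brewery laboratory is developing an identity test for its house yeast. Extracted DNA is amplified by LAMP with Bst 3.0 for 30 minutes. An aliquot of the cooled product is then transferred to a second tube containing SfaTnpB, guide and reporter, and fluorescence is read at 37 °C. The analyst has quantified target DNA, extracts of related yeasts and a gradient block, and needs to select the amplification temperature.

Most analysts would begin with a gradient across LAMP's usual 50–65 °C range, and that is the correct choice here.

That range becomes a problem when a moderately heat-tolerant nuclease shares the amplification reaction. Reporter cleavage can then fail despite plentiful product, and the best compromise may lie below 50 °C. In the brewery's procedure, however, SfaTnpB meets the product only after cooling and works at 37 °C. It never experiences the amplification temperature, so slowing LAMP to protect it would gain nothing.

Amplify about 1,000 target copies at 50, 53, 56, 59, 62 and 65 °C, in replicate and with no-template controls. An intercalating dye or a gel is suitable for shortlisting temperatures that amplify well. Carry a dilution series through both stages at the best settings, holding the transfer volume and detection time constant. Adopt the temperature that reliably reveals the smallest input while leaving controls negative. Complete the validation with brewery samples and related yeasts, using qPCR as the reference, and open amplified tubes away from the preparation bench.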